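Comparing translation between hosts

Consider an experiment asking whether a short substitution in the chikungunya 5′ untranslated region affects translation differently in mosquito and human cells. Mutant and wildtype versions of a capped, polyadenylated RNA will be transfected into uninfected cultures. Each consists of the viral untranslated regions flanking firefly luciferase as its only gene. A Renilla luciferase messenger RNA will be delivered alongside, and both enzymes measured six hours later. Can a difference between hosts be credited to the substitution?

A reporter describes a mutant only while the RNA being translated still carries the mutation. With self-copying RNA, that condition can fail. In one known case, a chikungunya replicon with two alanine substitutions is impaired in mammalian cells but gives ordinary signal in mosquito cells, where wildtype genomes can predominate within three days. For replicons showing such a pattern, the altered site must be sequenced in RNA recovered from the signal-producing cells at 48 to 72 hours.

The RNAs in this experiment encode only luciferase. They have no polymerase gene, and the cultures supply no chikungunya replicase. Neither RNA can be copied, so a rare wildtype molecule has no means of outgrowing the rest. The light comes from the input, and the standard dual-reporter procedure applies.

1. Verify both templates and prepare the transcripts in parallel. Check their integrity and concentration, because differences in RNA quality can resemble differences in translation.
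2. Transfect equal amounts of each into replicate wells, with a fixed amount of Renilla RNA. Include mock-transfected wells for each line.
3. Read both enzymes at six hours, within the instrument's linear range, and subtract the mock values.
4. Divide firefly by Renilla in each well to correct for delivery.
5. Divide the mutant ratio by the wildtype ratio within each line. Compare these relative values between hosts over independent transfections, bearing in mind that mosquito and human cells grow at different temperatures.
6. If the claim concerns translation per molecule, measure reporter RNA by quantitative RT-PCR as well, since a substitution can also alter RNA stability.

Sequencing RNA recovered from the cells would add nothing to this comparison. Run the dual-luciferase assay as planned, and attribute a reproducible difference between the two RNAs to the substitution.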